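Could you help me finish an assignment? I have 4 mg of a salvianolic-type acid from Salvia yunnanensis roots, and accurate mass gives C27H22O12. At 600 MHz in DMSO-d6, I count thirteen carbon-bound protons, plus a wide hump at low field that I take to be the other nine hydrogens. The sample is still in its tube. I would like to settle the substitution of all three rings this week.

Treat thirteen as a lower bound. In such acids, aromatic and oxymethine peaks can broaden beyond detection while everything else looks sharp, so those nine hydrogens may not all be exchangeable.

Put a few microlitres of D2O into your tube, repeat the spectrum and count again, including any broad newcomers. If gaps remain, collect HSQC and HMBC near 328 K. These conditions rest on few examples, so adjust them according to what you see. Decide the ring patterns only after your assignments account for all 22 hydrogens.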